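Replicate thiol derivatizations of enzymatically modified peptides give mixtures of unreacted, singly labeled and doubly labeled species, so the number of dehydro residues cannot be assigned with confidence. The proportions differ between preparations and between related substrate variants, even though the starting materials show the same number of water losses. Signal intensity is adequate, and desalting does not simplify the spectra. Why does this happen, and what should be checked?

The likeliest explanation is that the starting materials contain different cyclization states. Dehydration removes 18 Da, but cysteine addition to a dehydro residue is mass neutral. Peptides with identical water losses can therefore have different numbers of rings and of dehydro residues available for labeling. Incomplete derivatization gives a similar pattern, and desalting fixes neither.

I would check the following in order:

1. Test for incomplete cyclization. Briefly reduce an underivatized aliquot with 1 mM TCEP, then add 10 mM N-ethylmaleimide at pH 6.5 to 7 for 30 minutes. Each free cysteine adds 125.05 Da. A mixture of adduct counts points to unfinished rings, so increase the enzyme or incubation time, or separate the isomers by HPLC.

2. Check that labeling reaches an endpoint. Dehydrobutyrine reacts much more slowly than dehydroalanine and may stay unlabeled in a linear peptide. Rings do not necessarily shield it: labionin formation can activate a dehydrobutyrine inside the ring next to the central residue, possibly by distorting it. Variants can therefore label at different rates, and ready labeling need not mean leftover dehydroalanine or failed cyclization. Try 50 mM fresh 2-mercaptoethanol at pH 8.5 and 37 °C, acidifying samples at 1, 4 and 18 hours. Continuing conversion suggests slow kinetics, so add more thiol or a denaturant. A plateau that survives fresh reagent favors distinct isomers. To compare rates between variants, use milder conditions (10 mM, pH 8.0, 1 and 5 hours). Measure the actual pH, since residual TFA can make replicates differ.

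3. Look for changes caused by the assay. Base can close unfinished rings in competition with labeling, while harsher conditions can open rings or create new dehydro residues. Run a mock reaction without thiol, repeat the cysteine test, and include unmodified peptide as a negative labeling control. If needed, cap free cysteines first and lower the pH or temperature.

The quickest discriminator is the cysteine test alongside a shallow LC gradient of the starting material, where several peaks of identical mass support isomers.

For each purified species, the remaining dehydro count equals water losses minus cyclized cysteines for ordinary lanthionine rings, whereas each labionin consumes two dehydro residues. If ambiguity remains, use MS/MS to locate labels and rings, or count the vinyl signals by NMR.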